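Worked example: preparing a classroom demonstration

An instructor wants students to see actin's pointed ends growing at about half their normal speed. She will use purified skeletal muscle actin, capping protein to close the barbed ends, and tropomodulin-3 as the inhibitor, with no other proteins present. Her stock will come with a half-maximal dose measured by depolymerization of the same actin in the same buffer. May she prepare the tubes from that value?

She may, because of which inhibitor she is using. Carrying a dose over from shrinkage to growth fails for human SH3BGRL and SH3BGRL-3 on skeletal muscle actin, where it overshoots by a factor of about 100 to 250. Tropomodulin-3 inhibits both processes at similar concentrations on these uncoated filaments, so a separate growth titration is unnecessary.

The stock volume equals the supplied half-maximal concentration times the final reaction volume, divided by the stock concentration. She should pipette that amount into each demonstration tube and give the comparison tubes buffer.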